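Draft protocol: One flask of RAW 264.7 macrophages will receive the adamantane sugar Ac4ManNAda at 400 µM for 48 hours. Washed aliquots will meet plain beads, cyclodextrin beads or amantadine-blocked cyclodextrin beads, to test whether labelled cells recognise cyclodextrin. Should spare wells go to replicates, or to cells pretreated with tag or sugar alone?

Comments: A tag on living cells can change their behaviour, which misleads when only one side of a comparison carries it. This labelling raises CD11b, CD86 and F-actin without cyclodextrin, so a comparison against unlabelled cells could count activation as recognition and would need tag-only and sugar-only controls.

Here, however, every aliquot comes from the same flask. All start equally activated, and only the beads differ. Choose replicates.

1. Dispense equal cell numbers, keeping bead ratio and incubation time constant.
2. Subtract plain-bead capture from cyclodextrin-bead capture to estimate recognition.
3. Read the blocked wells as planned. Much of the difference should disappear, though perhaps not all, because binding is reversible.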